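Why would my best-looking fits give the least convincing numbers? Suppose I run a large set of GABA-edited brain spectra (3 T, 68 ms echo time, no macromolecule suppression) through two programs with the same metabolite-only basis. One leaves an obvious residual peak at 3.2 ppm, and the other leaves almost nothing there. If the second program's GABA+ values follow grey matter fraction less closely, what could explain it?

The vanished 3.2 ppm peak is the clue. With no 3.0 ppm macromolecule component, GABA that is free to broaden can cover that neighbour, cleaning the residual while tracking grey matter worse. The missing component probably contributes, but whether the poorer tracking reflects contamination or an unstable fit is unsettled, as is the feature's origin. Add a 3.0 ppm Gaussian (14 Hz full width at half maximum, two protons) and report its sum with GABA. Broadening can persist, so plot the components and keep a model whose peak avoids 3.2 ppm.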